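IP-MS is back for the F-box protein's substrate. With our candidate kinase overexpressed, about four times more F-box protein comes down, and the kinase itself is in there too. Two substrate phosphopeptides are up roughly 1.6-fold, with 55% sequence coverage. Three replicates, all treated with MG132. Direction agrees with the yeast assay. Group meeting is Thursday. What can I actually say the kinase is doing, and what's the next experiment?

You can say that overexpressing the kinase increases the substrate's association with the F-box protein about fourfold, in agreement with yeast, and that the kinase co-purifies. You haven't yet shown direct phosphorylation, a need for catalytic activity, or degradation, which MG132 masks.

Before Thursday, normalise both the F-box protein and the phosphopeptides to recovered substrate, and plot all three replicates. The 1.6-fold rise could shrink.

I'd present three models:

- The kinase creates a phosphodegron. This is my bet, though the key site may be in the 45% you didn't see.
- It acts as a scaffold, which would fit its presence in the IP and the modest phosphopeptide changes.
- It acts on the F-box protein, raising its level or binding, so check your inputs.

Next, do a co-IP western comparing empty vector, active kinase and kinase-dead at matched expression, all with MG132. If the dead version still binds and boosts recruitment, scaffolding is favoured. A kinase can both scaffold and phosphorylate, though, so check whether the active form raises recruitment and substrate phosphorylation further. If the dead version binds without boosting, activity matters. Treat half of each IP with lambda phosphatase and wash, to see whether binding needs phosphate.

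If activity matters, follow with alanine mutants of the two sites, a second protease for better coverage, and an in vitro kinase assay. A cycloheximide chase without MG132 will then test degradation.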